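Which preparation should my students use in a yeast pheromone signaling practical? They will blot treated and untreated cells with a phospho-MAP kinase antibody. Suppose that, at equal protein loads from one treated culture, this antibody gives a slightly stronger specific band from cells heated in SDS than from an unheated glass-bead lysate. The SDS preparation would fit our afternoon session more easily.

The stronger band from hot SDS, with culture and loading matched, settles this. Extraction becomes a worry when a hot SDS sample is blank or weaker than its bead-lysed partner. Cdc34 phosphoserine 97, for example, vanishes in hot SDS extracts but is detectable with beads. On your supposition, your site and antibody suffer no such penalty.

Hot SDS also denatures phosphatases quickly, whereas native lysates can leave them working while students catch up. Have the class heat their pellets promptly in SDS, load equal amounts, and probe for phosphorylated and total kinase as usual.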